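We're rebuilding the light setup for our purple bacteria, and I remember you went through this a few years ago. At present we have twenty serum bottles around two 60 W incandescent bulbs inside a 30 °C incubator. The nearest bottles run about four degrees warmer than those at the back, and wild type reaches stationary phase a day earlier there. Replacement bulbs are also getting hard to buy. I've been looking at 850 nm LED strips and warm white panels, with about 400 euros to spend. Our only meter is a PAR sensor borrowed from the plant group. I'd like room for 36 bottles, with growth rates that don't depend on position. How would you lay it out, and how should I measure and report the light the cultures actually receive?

I'd use 850 nm LEDs, which suit bacteriochlorophyll a and heat cultures less. White panels emit little infrared, and bacteriochlorophyll b strains need around 1,000 nm.

- Arrange two rows of 18 bottles, on separate shelves if necessary, each facing dimmable strips 10 to 15 cm away. Extend the strips beyond the end bottles.
- Mount them on aluminium, add a fan, and keep power supplies outside.
- PAR sensors miss 850 nm, so reserve about 150 euros for a calibrated silicon photodiode. Start near 20 W/m², keeping positions within 10%.
- Report peak wavelength, bandwidth, irradiance at the bottle face, bottle diameter and liquid temperature.

Check temperatures in water-filled bottles, run wild type across the rack, then randomise positions. Fit an indicator lamp, since the beam is nearly invisible.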